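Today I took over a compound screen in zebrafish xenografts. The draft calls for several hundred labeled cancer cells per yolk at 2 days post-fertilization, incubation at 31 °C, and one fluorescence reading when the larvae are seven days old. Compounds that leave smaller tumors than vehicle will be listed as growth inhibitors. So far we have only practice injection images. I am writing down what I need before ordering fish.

The reading at seven days old catches my eye, because it comes just after the age when a graft can abruptly shrink. In the B16 mouse model, burden roughly doubles, depending on culture history, and then tumbles between five and six days of age unless dexamethasone is present. Host immunity is the likely cause, although the mechanism is less certain than the timing. If our controls do that, I would be ranking compounds on leftovers. Our cells might equally never grow in yolk. Reports conflict, so I have to look.

Before screening anything, I'll follow untreated yolk and perivitelline grafts side by side at 31 °C, with daily images labeled by age and days since injection. My measure, B, will be projected area times mean fluorescence, totaled over all foci and validated against known cell numbers.

I'll choose a site where controls actually expand. If their curve turns over, that day becomes the fixed growth readout, B(peak)/B(0), with B(final)/B(peak) describing persistence. I'd also test the decline with tolerated dexamethasone versus vehicle. If there is no turning point, I'll score B(final)/B(0).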